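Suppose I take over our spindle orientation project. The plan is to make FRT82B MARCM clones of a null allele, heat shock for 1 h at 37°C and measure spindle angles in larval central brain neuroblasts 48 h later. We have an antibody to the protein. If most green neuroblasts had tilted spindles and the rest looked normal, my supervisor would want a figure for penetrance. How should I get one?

Penetrance needs a denominator of real mutants, and GFP won't supply it. In the larval central brain, neuroblasts often shut off tub-GAL80 although the transgene is intact. Their lineages stay labeled and resemble recombinant clones. They would still be heterozygous, so I would mistake their normal spindles for incomplete penetrance. The genotyping in steps 4 and 5 matters most.

1. I'll start with one GAL4 copy and two tub-GAL80 copies, both distal to FRT82B on 3R so that one exchange removes both. Doubling GAL80 clears the background in some reporter lines and only reduces it in others, so my cross still needs checking.

2. I'll split siblings into shocked and unshocked groups, keeping age, food and rearing temperature alike. Diet can shift the background, and so can temperature in some lines. I'll count central brain neuroblast clones in about 20 lobes per group. A standard single-copy stock gives one or two per lobe with no shock. Clean wing discs are no substitute, as they rarely show the problem anyway.

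3. If unshocked clones are common, I'll also count shocked larvae that lack FLP. I won't simply subtract the unshocked number, because it may include true recombinants from leaky FLP.

4. I'll include our antibody in every experimental stain and flag each green neuroblast that still has the protein.

5. A flagged cell could be heterozygous, or a mutant living on inherited protein. If that is plausible at 48 h, the first thing to try is a GAL4-independent marker, such as ubi-RFP, distal to the FRT on the GAL80 arm. True clones lose it, and lineages that merely shut off GAL80 keep it.

I'll apply the same genotype test to tilted and normal spindles alike. Then I'll report penetrance as verified mutant neuroblasts with tilted spindles divided by all verified mutant neuroblasts scored.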